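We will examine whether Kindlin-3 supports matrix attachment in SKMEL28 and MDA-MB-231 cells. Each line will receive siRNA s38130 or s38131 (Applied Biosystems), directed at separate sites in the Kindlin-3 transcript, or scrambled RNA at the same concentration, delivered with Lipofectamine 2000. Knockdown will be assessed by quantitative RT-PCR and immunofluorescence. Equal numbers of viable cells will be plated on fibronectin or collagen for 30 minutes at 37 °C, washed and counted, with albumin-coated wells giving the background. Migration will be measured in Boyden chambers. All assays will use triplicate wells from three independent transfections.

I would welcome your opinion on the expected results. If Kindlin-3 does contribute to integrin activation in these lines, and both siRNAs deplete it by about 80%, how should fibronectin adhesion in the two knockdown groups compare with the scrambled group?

Let's follow Kindlin-3 from transcript to counted cell. Less message means less protein once the existing pool turns over, which immunofluorescence will check. The remaining fifth still supports some integrin activation, as does Kindlin-2.

Could our siRNAs also lower Kindlin-1 or Kindlin-2? That could mimic the effect, but two separate sequences would both have to hit a relative substantially. This is unlikely, and agreement between them would argue against it.

Next we harvest. The least adherent cells may float off with the discarded medium, leaving better attachers and shrinking our difference. Erasing it would take heavy, obvious detachment, which partial knockdown is unlikely to cause. We then plate equal viable numbers, and 30 minutes leaves essentially no time for growth to matter. Weakly attached cells leave in the wash, which is the loss we want to measure, and albumin accounts for nonspecific sticking.

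So we expect both knockdown groups to adhere less to fibronectin than the scrambled group in both lines, by broadly similar amounts for the two siRNAs. Adhesion should remain above the albumin background, and we should expect a partial drop, probably well short of 80%, because residual Kindlin-3 and Kindlin-2 still support attachment.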